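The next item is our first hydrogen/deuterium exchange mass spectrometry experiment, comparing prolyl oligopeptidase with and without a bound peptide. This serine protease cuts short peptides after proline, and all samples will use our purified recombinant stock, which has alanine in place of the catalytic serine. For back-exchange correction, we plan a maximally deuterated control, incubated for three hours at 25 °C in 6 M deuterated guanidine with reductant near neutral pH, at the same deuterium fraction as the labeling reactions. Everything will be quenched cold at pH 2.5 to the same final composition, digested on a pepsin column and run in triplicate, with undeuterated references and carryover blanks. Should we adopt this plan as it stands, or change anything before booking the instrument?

My first worry is leaving a protease at room temperature for three hours, since self-digestion would spoil the control. But this enzyme prefers short peptides, its catalytic serine is gone, and it will be in 6 M guanidine. That worry does not survive.

Could it consume the ligand during native labeling? Serine-to-alanine protease mutants can retain a trace of activity, but it is generally many orders of magnitude below normal. Every sample uses the purified mutant, so I have no reason to expect meaningful turnover. Adequate occupancy depends on choosing the peptide concentration in the usual way, and nothing here suggests a special difficulty.

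Next I wonder whether the control will really be maximally deuterated. I know this is a large protein with a propeller domain, and a surviving protected core would make me overestimate back-exchange. Yet concentrated guanidine with reductant should unfold it, and exposed amides near neutral pH exchange in seconds or less to minutes. Three hours leaves a wide margin even for some residual structure. Heating would add a risk of chemical damage for little likely gain, and guanidine does not carbamylate proteins as urea can.

The denaturant could dilute the label with its own hydrogens, except that it is deuterated and the deuterium fraction is matched. It could also alter pepsin cleavage or deuterium loss, making the control unrepresentative, but all samples reach the same final quench composition before the same digestion. Carryover could mimic a protected population, and the blanks will reveal that.

Finally, do I need a separate maximal control with peptide bound? Unfolding destroys the binding site, and the same protein fragments are measured in both states, so one control serves both. Any modest error in it would rescale the difference for a fragment without creating a difference between identical uptake values.

None of these objections holds up against the conditions already specified, and I am quite confident that the design is sound. I would adopt it as it stands and book the instrument.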